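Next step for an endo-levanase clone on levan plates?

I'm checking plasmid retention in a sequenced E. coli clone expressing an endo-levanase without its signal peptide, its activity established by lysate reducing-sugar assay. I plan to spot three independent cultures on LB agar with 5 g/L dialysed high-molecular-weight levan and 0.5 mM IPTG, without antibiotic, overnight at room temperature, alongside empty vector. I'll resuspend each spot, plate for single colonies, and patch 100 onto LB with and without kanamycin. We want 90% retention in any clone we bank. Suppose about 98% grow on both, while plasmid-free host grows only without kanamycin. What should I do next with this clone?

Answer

The main thing to ask about that 98% is whether anything on the levan plate could have favoured plasmid carriers and flattered the result. In principle, an enzyme that releases sugar could do so. But yours has no signal peptide, and high-molecular-weight levan cannot reach the cytoplasm. Any enzyme escaping from lysed cells would release products to carriers and plasmid-free neighbours alike, all of which are already feeding on LB. Dialysis also removes small sugars from the levan, so I see no credible hidden selection there.

Levan might make some readers think of sacB counterselection. That toxicity comes from levansucrase acting on sucrose in the cell envelope. You have a hydrolase inside the cell and ready-made polymer outside, so it doesn't apply. For the same reason of location, a missing halo would say nothing against the clone, and your lysate assay has already established activity.

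Could the patches overstate retention? Kanamycin resistance works inside the cell, so you don't get the sheltering of sensitive neighbours familiar from ampicillin. You also isolate single colonies first, and the plasmid-free host fails on the selective plate. Resistance strictly reports the marker, but with a sequenced construct and active enzyme, nothing here suggests the insert has gone missing.

As for the numbers, about 98 out of 100 is comfortably above 90 even allowing for sampling error, and agreement across three independent cultures makes that firmer. One night at room temperature covers a limited number of generations, so it doesn't predict a long fermentation without antibiotic. It does show retention during induced, unselected growth, which is more demanding than the conditions you will use to prepare a stock.

I'm confident this clone passes your criterion, so bank it. Grow the verified clone in LB with kanamycin and no IPTG, freeze glycerol stocks at −80 °C, and record the retention figure with the conditions used. Then get on with the work you made the levanase for.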